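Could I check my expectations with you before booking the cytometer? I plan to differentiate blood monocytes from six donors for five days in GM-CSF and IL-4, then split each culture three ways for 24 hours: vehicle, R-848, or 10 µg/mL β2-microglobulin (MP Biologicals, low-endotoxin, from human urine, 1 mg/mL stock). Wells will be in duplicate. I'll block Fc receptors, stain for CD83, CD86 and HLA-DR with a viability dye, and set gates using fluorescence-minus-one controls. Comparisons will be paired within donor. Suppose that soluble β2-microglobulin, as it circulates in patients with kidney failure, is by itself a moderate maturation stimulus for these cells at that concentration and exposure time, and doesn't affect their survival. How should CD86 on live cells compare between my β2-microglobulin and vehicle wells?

The monocyte-derived dendritic cell maturation assay was established with stimuli such as microbial ligands and cytokines. It relies on the additive being soluble and active in medium, carrying no other significant stimulus, and leaving the cells with room to raise their markers. Day-five cells grown in GM-CSF and IL-4 normally have that room for CD86, and R-848 will confirm that they can respond.

One concern is that purified, low-endotoxin β2-microglobulin might be inactive and so hide a real effect. However, it is a small, fairly robust protein with a stabilising disulfide and no need for a cofactor or glycosylation. The urinary protein is filtered from plasma, making it a reasonable match for the free circulating form. It can degrade in acidic urine, and some modified forms accumulate in dialysis patients, but losing the response would require most of the preparation to be damaged, or the activity to reside only in a modified minority. Nothing given suggests either. Low endotoxin content does not itself imply any loss of protein activity.

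The opposite concern is residual endotoxin, to which these cells are very sensitive. As a rough illustration, 1 EU per mg of protein would give 0.01 EU/mL in the well, around 1 pg/mL of LPS, which is unlikely to matter. A hundred times that could contribute, so the lot certificate is worth reading, but it would enlarge the rise rather than conceal it. The stock is diluted a hundredfold, so a matched vehicle should adequately cover its buffer.

CD86 on live cells should therefore be moderately higher with β2-microglobulin than with vehicle in most or all donors, and probably lower than with R-848. Median fluorescence intensity should show this more clearly than percentage positive, since many immature cells already express some CD86. The cytometer can be booked on that expectation.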